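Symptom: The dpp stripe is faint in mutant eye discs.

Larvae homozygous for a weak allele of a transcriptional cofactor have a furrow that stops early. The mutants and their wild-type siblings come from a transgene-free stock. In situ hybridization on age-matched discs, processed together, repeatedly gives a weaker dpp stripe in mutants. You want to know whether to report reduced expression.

Quantify the stripe and report the reduction if it holds. A measuring tool can distort this kind of phenotype when it is a transgene, such as dpp-lacZ, that weakened tissue carries throughout development. These larvae carry none, and the probe reached the tissue only after fixation, so there is no reporter interaction to test. Measure background-subtracted stripe intensity at identical imaging settings, blind to genotype, and compare mutants with siblings across batches. Describe the result as lower dpp transcript levels accompanying a stalled furrow.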